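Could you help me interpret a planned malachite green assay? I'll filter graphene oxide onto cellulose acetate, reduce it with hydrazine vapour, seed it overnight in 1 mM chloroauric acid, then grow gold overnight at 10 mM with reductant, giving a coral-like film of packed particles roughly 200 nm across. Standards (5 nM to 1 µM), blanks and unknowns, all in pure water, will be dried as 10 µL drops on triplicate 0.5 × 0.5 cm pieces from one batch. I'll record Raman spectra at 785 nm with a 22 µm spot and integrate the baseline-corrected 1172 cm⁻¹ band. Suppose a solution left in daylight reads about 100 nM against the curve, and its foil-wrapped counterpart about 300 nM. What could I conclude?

Let's ask what could produce a threefold difference if the two solutions really held the same amount of dye. Enhancement is concentrated in tiny gaps, so we might worry about where the laser lands. But a 22 µm spot on packed 200 nm particles covers roughly ten thousand of them, which averages over many gaps. Drying can add coarser unevenness, but our standards and unknowns share the solvent, drop volume, piece size and substrate batch. With consistent sampling positions, we expect scatter, perhaps tens of percent, with no reason for a threefold bias across triplicate pieces.

Now we look for what doesn't cancel. The exposed solution contains photoproducts that the standards lack. These could compete for gold, but 10 µL at 300 nM is only 3 pmol. At roughly one square nanometre per molecule, that covers about 0.02 cm², against a 0.25 cm² piece with considerably more area from its roughness. Crowding is unlikely to hide two thirds of the dye, particularly if the curve is still rising between 300 nM and 1 µM.

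Photoproducts could also contribute signal. The 1172 cm⁻¹ band is an aromatic C–H bend that demethylated derivatives can share. That would make us overestimate the surviving parent dye, so it could understate the loss but would not create it. Meanwhile, wall adsorption and dark conversion to the colourless carbinol should be similar in matching containers kept at similar temperatures.

We can conclude that daylight exposure lowered the measured malachite green to about one third of the dark control, a fall of roughly 200 nM, with both readings inside the calibrated range. Photodegradation is the likeliest explanation. Loss of the parent dye could be somewhat greater, and this band alone does not identify the products or show complete breakdown.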